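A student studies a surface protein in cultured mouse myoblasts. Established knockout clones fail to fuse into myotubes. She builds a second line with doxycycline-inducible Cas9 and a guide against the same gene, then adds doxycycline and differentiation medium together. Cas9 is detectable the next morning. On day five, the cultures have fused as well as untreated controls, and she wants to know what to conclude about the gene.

The usual reading dates the knockout from the appearance of Cas9, but editing takes time, misses some cells and leaves existing protein in place.

Question 1. What should she measure?

She should sample before induction and daily through fusion, sequencing the target to estimate disruptive editing and staining for the protein. The fraction remaining is (induced signal − background) / (same-day control signal − background), with knockout clones providing background. Imaging individual cells before fusion helps distinguish a few unedited cells from protein lingering in all of them.

Question 2. When should she predict failed fusion?

She should predict it only if most cells lose the protein before the step that uses it. To arrange this, she can induce during growth, confirm protein loss, and then change the medium.

Question 3. What does her present result establish?

Fusion tolerates whatever loss she achieved. If protein remained, it may have been sufficient, or its job may have been finished before levels fell. The result cannot separate those explanations or show that the gene is dispensable.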